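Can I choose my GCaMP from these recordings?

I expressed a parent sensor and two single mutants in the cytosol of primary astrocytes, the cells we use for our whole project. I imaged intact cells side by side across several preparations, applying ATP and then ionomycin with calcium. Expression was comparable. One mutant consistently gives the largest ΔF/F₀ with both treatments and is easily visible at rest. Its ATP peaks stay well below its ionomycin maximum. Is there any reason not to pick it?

Your ΔF/F₀ values come from dividing each fluorescence rise by the resting signal of a sensor sitting in astrocyte cytosol. That denominator already reflects the cells' own pH, resting calcium and magnesium.

Sensor rankings can go wrong when the denominator comes from purified protein in magnesium-free buffer. Millimolar Mg²⁺ can increase a GCaMP's calcium-free glow severalfold with no change at saturation, and a single substitution can strongly alter the increase. Anyone with that kind of data should remeasure with magnesium before rejecting a variant. You measured in intact cells of the very type you will use, so there is no missing magnesium to account for.

Go ahead with the ordinary comparison. Subtract background, calculate (Fpeak − F₀)/F₀ for each cell, and summarise by independent preparation. Your preferred mutant wins with both stimuli, is bright enough to find, and has room above its ATP peaks, so saturation is unlikely to be distorting them. Pick it. If you later move to another cell type, compare again there, because the advantage may be different.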